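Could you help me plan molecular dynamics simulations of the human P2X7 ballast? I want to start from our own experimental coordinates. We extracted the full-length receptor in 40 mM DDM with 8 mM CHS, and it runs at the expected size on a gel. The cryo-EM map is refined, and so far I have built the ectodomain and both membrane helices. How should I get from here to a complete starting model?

Cytoplasmic density in human P2X7 maps depends on having more cholesteryl hemisuccinate (CHS) at extraction than rodent receptors need. At your 8 mM, the parts you have built can look excellent while the ballast is faint or absent, leaving your simulations without experimental support. Run 3D classification before building further. If many particles lack the cytoplasmic region, extract fresh membranes in 40 mM DDM with about 17 mM CHS, keeping later buffers unchanged. That concentration has not been optimized, so confirm that the share of complete particles rises, and build your model from those.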